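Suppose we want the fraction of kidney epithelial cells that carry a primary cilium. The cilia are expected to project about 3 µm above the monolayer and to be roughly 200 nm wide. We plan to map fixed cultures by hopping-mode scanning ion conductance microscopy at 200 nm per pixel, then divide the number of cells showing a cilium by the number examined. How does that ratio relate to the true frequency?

Each pixel records where an approaching pipette reaches a preset current drop. A cilium is counted only if it registers in those stopping positions. Ignoring false positives, observed frequency therefore equals true frequency multiplied by detection probability.

We cannot assume that probability is one. Bare, upright porous silicon needles several micrometres tall disappear from vertical scans at this pixel size instead of broadening. Cilia differ in material and shape, so their detection needs testing.

Inclining the pipette and hopping axis to about 33° above the substrate reveals those needles, making it worth trying here. Travel L along that axis gains height L sin θ, so clearing height H takes more than H/sin θ, about 5.5 µm. The same triangle gives a shadow of H/tan θ, about 4.6 µm. Slope correction and then rotation make the images interpretable.

To estimate detection, scan a spare culture both ways, using separate fresh patches, and compare with cilium counts in untouched areas by electron microscopy. Use vertical settings only if cilia register at full height and remain intact. Otherwise, count from tilted scans checked against that reference.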